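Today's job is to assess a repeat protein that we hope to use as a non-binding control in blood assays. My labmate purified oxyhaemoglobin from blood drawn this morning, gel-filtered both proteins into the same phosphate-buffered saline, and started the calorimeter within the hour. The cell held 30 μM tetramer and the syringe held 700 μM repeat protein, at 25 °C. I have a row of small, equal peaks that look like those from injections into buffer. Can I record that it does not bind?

My first question is whether the proteins were fit to measure. Oxyhaemoglobin kept overnight at around a millimolar or more without reductant can give a false negative, probably because its autoxidation products attack side chains. Ours was purified today and went straight from the column into the cell at 30 μM. It never had that long, concentrated wait, so I have no reason to remake it or change the buffer. I can take the trace at face value and complete the usual checks.

First, I will integrate the peaks and subtract the matching injections of repeat protein into buffer. That is the appropriate blank because the repeat protein is the component being diluted from the syringe. If the differences scatter around zero, there is no detectable binding heat and nothing to fit.

Second, I will confirm that enough was added. Injecting about 40 μL into a 200 μL cell gives roughly four to five repeat proteins per tetramer. That passes the equivalence point for one site per αβ dimer, so low-micromolar binding with a reasonable enthalpy should have produced curvature.

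Third, I will repeat the titration and its blank at 15 °C this afternoon. An interaction can happen to have almost no enthalpy at one temperature, but is unlikely to have none at both.

Fourth, I will run a pull-down, with the repeat protein on beads and dilute haemoglobin in solution. Bare beads will show background sticking, and immobilised haptoglobin will show that the assay works. If very weak association would matter for our application, I will request NMR as well, because washing can remove short-lived complexes.

For now, my entry will say that no binding heat was detected at 25 °C. If the remaining checks agree, I will approve the protein as a non-binding control over the concentrations tested.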